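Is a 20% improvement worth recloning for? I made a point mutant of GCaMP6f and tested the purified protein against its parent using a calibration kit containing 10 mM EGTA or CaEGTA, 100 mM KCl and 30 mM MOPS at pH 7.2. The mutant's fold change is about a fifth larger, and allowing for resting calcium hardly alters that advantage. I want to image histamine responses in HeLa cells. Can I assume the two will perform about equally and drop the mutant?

The calcium-free fluorescence of a GCaMP can rise severalfold in millimolar magnesium while its saturated fluorescence stays put, and changing one residue can make that rise much larger or smaller. Your kit has no magnesium, whereas cytosol has roughly 0.5–1 mM free. Your 20% could become a severalfold lead in cells, or vanish. Allowing for resting calcium cannot tell you which, so keep the mutant until you have done the following.

1. Read equal concentrations of both proteins in zero and saturating calcium, each with and without 1 mM free Mg²⁺. Use a chelator calculator to work out the additions, and recheck the pH. This is the step that matters most.

2. Calculate R = Fsaturated/Fcalcium-free and rank the pair by the values with magnesium. See whether the order survives at 0.5 and 2 mM.

3. Divide each calcium-free reading with magnesium by the one without to get M. When only the baseline shifts, magnesium divides R by M, so a tripled baseline leaves a third of the fold change.

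4. Redo the calcium titrations in magnesium to obtain Kd and the Hill coefficient n, plus kinetics if speed matters. Your present constants may overstate the affinity.

5. Repeat your correction for resting calcium c with the new values: θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Rely on the mutant-to-parent ratio, as absolute responses in cells can fall well short.

6. Compare saturated brightness too, because a mutant can gain range through a darker baseline while being dimmer overall.

7. Image both in HeLa cells with histamine and ionomycin. Be wary of plateaus or non-exponential decays, since saturation distorts the comparison.

The effect is documented for only a few close relatives, and gains differ between cell types, so let your own measurements settle it.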